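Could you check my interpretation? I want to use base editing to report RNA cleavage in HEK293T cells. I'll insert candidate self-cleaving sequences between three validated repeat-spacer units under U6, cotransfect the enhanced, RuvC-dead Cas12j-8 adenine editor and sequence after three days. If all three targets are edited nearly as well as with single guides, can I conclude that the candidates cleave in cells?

Your reporter depends on being silent until the tested part acts, and that silence is inferred from purified biochemistry. Wherever cells get past a block seen in vitro, such a reporter can signal without any help.

You are counting on the loss of RuvC to leave the array unusable, so you risk scoring inactive candidates as active. In HEK293T cells, this editor already works about as well from a plain three-spacer array as from single guides, and editing reportedly continues without a 3′ ribozyme. The evidence is narrow and the route unknown, but your result would not establish cleavage.

Build the bare array first. Compare it with each guide and the three-plasmid mixture, keeping editor and total guide DNA fixed. If it matches the mixture, as I expect, measure candidate cleavage directly on the RNA. Insert candidates for an editing readout only if the bare array leaves a clear deficit to rescue.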